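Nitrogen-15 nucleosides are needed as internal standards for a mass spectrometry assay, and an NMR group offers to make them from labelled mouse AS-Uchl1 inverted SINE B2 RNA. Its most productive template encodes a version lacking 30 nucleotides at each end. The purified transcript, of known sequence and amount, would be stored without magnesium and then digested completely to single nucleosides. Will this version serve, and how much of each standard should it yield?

The usual calculation multiplies the amount of RNA by its base counts, and its one blind spot is that it says nothing about folding. That matters when a fragment must represent its parent's structure. In this very RNA without magnesium, a 30-nucleotide cut at both ends disrupts the core's base pairing, so structural work calls for comparing the fragment's imino proton NMR spectrum with the intact molecule's.

Now follow how the standards arise. Start with n moles of transcript, each molecule containing g guanosines. Folding determines which partners those guanosines have, but leaves g unchanged. Complete digestion then separates every residue from its neighbours, giving n × g moles of guanosine whatever the starting fold. In a final volume V, the concentration is n × g / V. The same argument holds for the other three nucleosides.

No term depends on base pairing, because no strand survives to reach the instrument. Use the productive template, count the bases in the actual transcript, and prepare the standards as planned.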